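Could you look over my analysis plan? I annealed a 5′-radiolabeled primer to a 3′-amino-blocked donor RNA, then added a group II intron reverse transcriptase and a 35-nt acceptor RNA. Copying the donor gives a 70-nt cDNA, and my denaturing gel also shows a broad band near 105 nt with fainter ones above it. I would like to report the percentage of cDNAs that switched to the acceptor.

Sequence those bands before counting them. The enzyme can jump onto another donor, internally or at its blocked end, and free primer can apparently start at template ends, so even 105-nt products may lack acceptor.

Excise each longer region and amplify without requiring acceptor sequence. Among all its reads, find c, the fraction beginning with a properly primed, complete donor copy, and a, the fraction where such a copy continues into acceptor. With region intensities I and completed, unswitched signal U, report 100 × Σ(I × a) / [U + Σ(I × c)]. Until then, your longer-product fraction is an upper bound.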